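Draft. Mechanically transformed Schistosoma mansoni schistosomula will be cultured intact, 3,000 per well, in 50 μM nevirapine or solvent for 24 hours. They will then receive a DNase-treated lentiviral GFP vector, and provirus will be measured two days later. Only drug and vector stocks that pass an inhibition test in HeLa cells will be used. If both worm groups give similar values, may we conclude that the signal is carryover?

Comments. Spoiled drug would be the obvious suspect, but the HeLa test excludes it. What that test leaves open is whether a potent compound can act through the body of an animal. Where it cannot, authentic signal and contamination both persist, so persistence can't distinguish them. Calling these values carryover could turn a successful transduction into a reported failure.

Similar values are in fact expected in intact schistosomula, even with integration and with a drug that needs no activation. The worms might bar or remove it, though this is unproven, and the sparse evidence doesn't exclude modest inhibition. Decide the matter this way instead.

1. Add a group given the same vector dose after two hours at 65°C.
2. Measure early and late vector cDNA at 24–48 hours. The heated group should approach background.
3. Sequence vector–genome junctions with at least 30 uniquely mapped host bases, noting which join directly at the terminal CA.
4. Suspect carryover or unintegrated DNA if the signal withstands heating or lacks authentic junctions. Otherwise, accept transduction regardless of the nevirapine result.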